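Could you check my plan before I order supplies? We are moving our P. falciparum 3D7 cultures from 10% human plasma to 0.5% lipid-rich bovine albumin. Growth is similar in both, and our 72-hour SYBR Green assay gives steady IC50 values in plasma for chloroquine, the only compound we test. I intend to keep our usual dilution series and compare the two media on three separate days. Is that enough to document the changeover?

Run both media side by side with your usual dilutions, as planned. Extra precautions arise with fosmidomycin, which blocks isoprenoid synthesis and makes salvaged prenols matter. There, even 10% plasma protects, probably through geranylgeraniol, so delipidation cuts the IC50 roughly threefold, and neither stripped plasma nor lipid-rich albumin excludes salvage. You are testing chloroquine, which disrupts heme detoxification, a process that prenols do not bypass. You need no delipidated arm or threefold adjustment. Normalize to each medium's untreated wells, confirm both plateaus, and report the geometric mean IC50 ratio with its confidence interval.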